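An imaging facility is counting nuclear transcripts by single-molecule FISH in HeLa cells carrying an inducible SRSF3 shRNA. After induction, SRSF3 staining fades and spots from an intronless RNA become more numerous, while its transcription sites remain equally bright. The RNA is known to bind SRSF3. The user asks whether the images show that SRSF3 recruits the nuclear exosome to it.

At steady state, production balances removal, so the nuclear spot count is:

Count = transcription rate / (decay rate constant + export rate constant).

With transcription constant, more spots imply slower decay, slower export or both. SRSF3 supports export, so count cytoplasmic spots too.

Decay itself depends on two things: how well the RNA attracts the machinery, and how much machinery exists. Inferring recruitment requires the second to stay fixed. Yet knocking down SRSF3 in HeLa also lowers RBM7, ZCCHC8 and MTR4, which make up the exosome adaptor NEXT. Weaker recruitment and scarcer NEXT can produce identical images, even for a bound RNA.

The missing quantity must therefore be measured separately. Harvest induced and uninduced wells at the imaging time, and blot those three proteins with SRSF3, RRP40 and a loading control. Include control dilutions, because the size of the loss is not well established.

If NEXT falls, state that its loss could explain the extra spots. To vary binding while preserving the machinery, compare the decay of normal and binding-site mutant transcripts in uninduced cells, following both compartments.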